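A worm embryologist would naturally assume that when two gut nuclei move above and below the gut cavity, their cells have rotated too. From my reading, nuclei can get there while the cells stay left and right, making a nearly universal mutant defect look minor. A convenient sign can arrive without the event it supposedly reports.

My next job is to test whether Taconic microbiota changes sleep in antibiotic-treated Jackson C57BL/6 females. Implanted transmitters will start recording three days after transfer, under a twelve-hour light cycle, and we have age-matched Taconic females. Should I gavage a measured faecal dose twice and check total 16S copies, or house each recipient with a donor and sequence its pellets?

The first option also trusts a sign that can appear while the real change lags. Bacterial load corresponds to nuclear position, and community replacement to rotation. I'd overestimate transfer, and might dismiss an effect on sleep before the relevant bacteria had settled.

Unlike the microscopist, though, I need a faster procedure as well as a better readout. In these mice, load recovers even without transfer, gavage takes about a week to give a donor-like community, and co-housing takes about a day.

I'll take the second option, with one untreated donor per recipient, and give controls Jackson companions. I'll sequence on days one and three, looking for donor variants gained and native ones lost, beside an antibiotics-only group. A reciprocal arm would need its own pilot, since gavage can succeed only one way and I can't count on co-housing to overcome that.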